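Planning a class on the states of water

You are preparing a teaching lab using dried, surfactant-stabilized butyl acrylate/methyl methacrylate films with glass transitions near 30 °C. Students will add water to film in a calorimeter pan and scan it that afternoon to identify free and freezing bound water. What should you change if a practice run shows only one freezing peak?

Give the films more time in water, since they absorb it over days. Freshly wetted pieces hold less bound water and lack the freezing bound water peak even at −60 °C. Extra thermal cycles will not fix this.

Weigh the pieces dry and immerse them in excess water about a week before class. Have students reweigh them at loading to find total water, then scan between −60 and 60 °C at 5 °C/min. On cooling, free water appears near −20 °C and freezing bound water near −45 °C. Require the soak time in every lab report.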